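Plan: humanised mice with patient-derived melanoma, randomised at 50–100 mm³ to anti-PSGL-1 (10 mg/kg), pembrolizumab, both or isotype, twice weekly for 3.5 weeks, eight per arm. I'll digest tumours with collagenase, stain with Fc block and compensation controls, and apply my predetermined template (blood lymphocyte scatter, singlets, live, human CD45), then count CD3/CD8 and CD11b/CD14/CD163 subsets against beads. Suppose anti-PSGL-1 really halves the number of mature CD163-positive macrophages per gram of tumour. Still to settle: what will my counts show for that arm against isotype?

To appear in my count, a macrophage has to survive digestion and then pass every gate, so I'll follow one through. Collagenase will release only some of them, but similar recovery in both arms would preserve a twofold difference. Treatment would have to change recovery nearly twofold to hide it, and I have no particular reason to expect that.

Fixing the gates in advance protects me from tuning them to the result, but only helps if they contain the right cells. My first gate is blood lymphocyte scatter, which selects small cells with low side scatter. Mature tumour macrophages are large and granular, and in melanoma they may also be loaded with pigment. Most will lie well outside that gate and be discarded before I ever examine CD45, CD14 or CD163. This is a loss of nearly the whole population of interest.

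Could the remainder still show the halving? It could if it were a constant, representative fraction, but it will be a sparse mixture of unusually small myeloid cells, fragments and background staining. Any treatment effect on cell size would also change the fraction captured. Beads correct for the volume acquired, and Fc block and compensation improve the staining, but none restores excluded cells. The CD3/CD8 counts could look perfectly sensible throughout.

I therefore expect very low, noisy CD163-positive counts in both the anti-PSGL-1 and isotype arms, probably with no convincing difference, even though the true number has halved. I should replace the lymphocyte gate with a broad one, select live human CD45-positive singlets, and back-gate the CD11b/CD14/CD163 cells on a pilot tumour digest to confirm that they are included and on scale. I can then lock that template for all arms. With bead counts normalised to tumour weight, the anti-PSGL-1 arm should come out at about half of isotype.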